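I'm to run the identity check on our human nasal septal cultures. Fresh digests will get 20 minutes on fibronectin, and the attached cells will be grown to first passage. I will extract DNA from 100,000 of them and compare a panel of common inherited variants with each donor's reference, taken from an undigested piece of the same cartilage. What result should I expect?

I'll be testing a fraction captured by stickiness, and a trait that common can bring in many more kinds of cell than intended. About half a septal digest can attach, far beyond progenitor estimates, and then resemble unattached and unsorted cells in markers and growth, with no demonstrated matrix benefit. Reports from different labs are mixed, as are those on collagens and unattached cells' potency, so a claim of enrichment would need checking across all three populations.

But that mixture can mislead me only if my readout differs between its members. Inherited variants are the same in a donor's progenitors and ordinary chondrocytes. Whether 1% or 55% attach, I am reading the same genotype.

I expect each correctly labelled culture to match its reference, and I'll extract the DNA and run the panel as usual.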